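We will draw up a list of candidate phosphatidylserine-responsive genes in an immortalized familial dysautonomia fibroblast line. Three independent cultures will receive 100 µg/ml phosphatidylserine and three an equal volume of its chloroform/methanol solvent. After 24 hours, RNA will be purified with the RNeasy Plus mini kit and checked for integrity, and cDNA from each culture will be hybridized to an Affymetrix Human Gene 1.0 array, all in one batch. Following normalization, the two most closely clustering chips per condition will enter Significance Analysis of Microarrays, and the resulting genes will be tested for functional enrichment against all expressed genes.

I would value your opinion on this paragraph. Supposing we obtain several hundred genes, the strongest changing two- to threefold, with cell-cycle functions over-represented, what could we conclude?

The first question is whether the arrays or analysis could produce that result without real differences between the RNA samples. With intact RNA, one hybridization batch and matched solvent, there is little reason for a systematic technical difference. Array noise for well-expressed genes is roughly tens of percent, well short of two- to threefold, and would not readily concentrate in one function against an expressed-gene background.

Keeping only the closest two chips matters more for the weaker hits. It understates variation, and a two-against-two comparison gives SAM only six label assignments, so the false discovery rate will be unreliable and probably optimistic. This could lengthen the list considerably, but is unlikely to create its strongest changes. Because cell-cycle genes move together with culture density, the discarded cultures are also useful evidence that the pattern follows treatment. I would analyse all six chips, excluding one only for a technical quality failure.

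You could reasonably conclude that you have a candidate list whose strongest members probably reflect real expression differences, and that phosphatidylserine likely affects cell-cycle-related expression in this line at 24 hours, relative to solvent. That meets your stated aim. Put little weight on the exact gene count, check that the leading changes hold across all six cultures, and confirm a selection by qPCR. The enrichment alone would not distinguish direct regulation from a shift in the proportions of cells in each cycle phase.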